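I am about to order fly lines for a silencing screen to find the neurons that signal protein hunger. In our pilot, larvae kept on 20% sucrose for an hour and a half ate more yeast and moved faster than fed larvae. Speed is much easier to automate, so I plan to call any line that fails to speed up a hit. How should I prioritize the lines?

Validate the readout before ordering, because this screen could hand you thirst neurons. Your treatment also makes larvae drink about twice as much, and their appetite for yeast does not establish what accelerates them.

Repeat the pilot with three groups: fed, left on sucrose, and sucrose followed by 15 minutes on water. Use quick, matched rinses. Expect the last group to slow to about fed speed despite receiving no protein. If it does, screen on yeast intake instead, after confirming that this appetite survives a drink and subsides when protein is restored.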